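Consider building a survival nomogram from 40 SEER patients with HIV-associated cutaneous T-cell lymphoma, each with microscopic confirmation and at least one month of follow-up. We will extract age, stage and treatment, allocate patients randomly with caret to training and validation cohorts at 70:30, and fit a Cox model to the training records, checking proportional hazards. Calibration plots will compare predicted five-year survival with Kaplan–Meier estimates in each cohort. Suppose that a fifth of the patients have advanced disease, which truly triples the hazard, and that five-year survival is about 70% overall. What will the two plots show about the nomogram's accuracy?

Let's count deaths, since they carry the information. We have 28 training and 12 validation patients, giving roughly eight and four deaths by five years, and fewer observed with censoring. Eight deaths must support at least three coefficients. Even for stage alone, an estimated hazard ratio of three would have a rough 95% interval of 0.7 to 12. The model will fit noise, and its training plot will reuse that noise.

Could the split also distort things? We expect only two or three advanced cases in validation, so imbalance is likely, but balancing would not rescue us. With all 12 patients pooled, survival of 70% carries a 95% margin of roughly 26 percentage points. With three calibration groups of four, one death moves a point by about 25 points, close to the entire true gap between early and advanced disease, roughly 76% versus 45%.

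So the plots will tell us very little about accuracy. We should expect flattering training agreement and erratic validation points, with any closeness to the diagonal largely luck. We would do better to fit a minimal, exploratory model to all 40 with bootstrap correction. A usable nomogram needs a much larger cohort, with roughly 100 deaths for validation.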